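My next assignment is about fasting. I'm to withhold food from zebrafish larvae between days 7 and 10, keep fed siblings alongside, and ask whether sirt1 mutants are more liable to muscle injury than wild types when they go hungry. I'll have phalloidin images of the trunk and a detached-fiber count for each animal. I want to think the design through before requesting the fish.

I shouldn't assume that wasting will give me visible lesions. Younger larvae given dexamethasone from day 4 to day 6 induce atrophy genes, yet their fibers appear intact. In that model, finishing with an hour at 39 °C brings out slight detachment in wild types and more in sirt1 mutants. It isn't established that either observation holds for fasting or for older fish, so I have to check.

I'll pilot fed and fasted groups of each genotype, with fed fish taking the place of vehicle controls. Half will stay at 28.5 °C, and half will get the hot hour, awake, immediately before fixation. I'll watch survival, compare swimming, and count retracted fibers without knowing the groups. Damage in heated, fed wild types would tell me to shorten the exposure. Any RNA samples must come from unheated siblings.

If the unheated fish already separate clearly, I'll drop the heating. If they look intact and heat reveals fasting-dependent detachment, I'll keep it and describe the outcome as susceptibility under heat challenge.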